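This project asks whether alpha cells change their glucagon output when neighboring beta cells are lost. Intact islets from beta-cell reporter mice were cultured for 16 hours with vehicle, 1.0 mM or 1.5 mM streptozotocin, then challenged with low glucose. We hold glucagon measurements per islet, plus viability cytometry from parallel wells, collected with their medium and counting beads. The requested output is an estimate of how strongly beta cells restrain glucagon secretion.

Glucagon will be interpreted only after non-beta survival is established. Although streptozotocin enters through GLUT2, 1.5 mM may kill nearly the whole islet, so altered glucagon could reflect dying alpha cells. Selectivity near 1 mM is a provisional expectation that we must verify.

For each type, we will divide its living percentage of all cells, dead included, by the vehicle value, confirming similar recovery with beads. Secretion will be compared only at doses where beta survival falls and non-beta survival remains near one. If neither qualifies, we will repeat at lower doses.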